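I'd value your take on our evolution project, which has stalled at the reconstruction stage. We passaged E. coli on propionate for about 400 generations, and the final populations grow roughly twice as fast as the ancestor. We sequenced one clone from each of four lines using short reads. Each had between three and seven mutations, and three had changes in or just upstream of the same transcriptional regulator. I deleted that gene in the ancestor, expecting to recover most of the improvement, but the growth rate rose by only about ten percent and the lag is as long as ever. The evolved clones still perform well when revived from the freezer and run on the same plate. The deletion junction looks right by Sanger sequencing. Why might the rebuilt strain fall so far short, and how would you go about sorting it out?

My best bet is that the evolved alleles aren't nulls. Three independent hits implicate the regulator, but they may raise or alter its activity, which a deletion wouldn't reproduce.

- Check the mutation types. Missense and promoter changes fit altered activity, whereas frameshifts and early stops suggest loss.
- Other mutations may be needed, particularly for the lag. Look for shared pathways, including in the fourth line.
- Amplifications and IS insertions are easily missed, so run breseq and inspect coverage and new junctions.

I'd put an exact evolved allele into the ancestor and restore the ancestral allele in that evolved clone, testing sufficiency and necessity together. Compare them from identical precultures. If the allele falls short, add the other mutations in their order of appearance in your frozen intermediates.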